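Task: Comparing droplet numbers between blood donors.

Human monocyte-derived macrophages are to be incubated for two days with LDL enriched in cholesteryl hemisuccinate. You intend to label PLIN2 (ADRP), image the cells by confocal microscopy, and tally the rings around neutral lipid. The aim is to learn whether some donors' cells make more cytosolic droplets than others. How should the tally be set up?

Co-stain LAMP-2 with ADRP and Bodipy, using one permeabilization confirmed to preserve all three. In mouse RAW264.7 cells given this LDL, ADRP rings look convincing although storage is likely mainly endolysosomal, so ring tallies may overstate droplets. Findings vary among labs, and primary human cells need their own check. Shared rings mean ADRP alone is unreliable in your cultures.

As a first approach, set the LAMP-2 threshold so that droplets in acetylated LDL controls are negative. Compare donors on ADRP-positive, LAMP-2-negative structures, and list double-positive and unresolved ones separately.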